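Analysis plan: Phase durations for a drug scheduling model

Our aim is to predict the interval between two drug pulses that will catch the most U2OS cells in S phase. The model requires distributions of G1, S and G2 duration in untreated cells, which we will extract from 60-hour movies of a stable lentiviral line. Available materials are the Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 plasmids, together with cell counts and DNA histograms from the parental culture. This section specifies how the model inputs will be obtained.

The conventional route is to transduce both plasmids intact and sort on Maroon1, but stable expression of that histone fusion can slow U2OS proliferation. Any distorted durations would carry through to the predicted dosing interval.

We will therefore excise H1-Maroon1 with EcoRI before packaging, checking the map first and sequencing the religated junction. Geminin, Cdt1 and SLBP suffice for all three model inputs. Each vector will receive its own resistance cassette for double selection.

Asynchronous cells will be sorted along the cycling trajectory at least 48 hours after passage. Geminin-low cells with the strongest Cdt1 and SLBP will be excluded, because they are often quiescent or senescent and would inflate G1 estimates. Parallel staining for low Ki67 and high p21 will place this boundary.

We will score G1 by low Geminin with modest Cdt1 and moderate SLBP, S by intermediate Geminin, and G2 by peak Geminin with declining SLBP. Because evidence for the growth defect is sparse, we will apply no numerical correction. Fitting will begin only once growth and phase fractions agree with the parental data.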